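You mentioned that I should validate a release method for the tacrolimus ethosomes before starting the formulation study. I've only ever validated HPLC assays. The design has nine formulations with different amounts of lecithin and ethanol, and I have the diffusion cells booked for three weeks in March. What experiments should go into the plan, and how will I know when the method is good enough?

Beyond your usual HPLC validation, you need to show that the release rate is reproducible and responds to real formulation differences. I'd use the centre formulation as the reference and work in this order:

1. Before March, choose the receptor. Try pH 5 to 6 buffer with 20 to 30% ethanol, aiming for solubility ten times the highest expected concentration. Check vesicle size in it by DLS, and try hydroxypropyl beta cyclodextrin if solubility or vesicle integrity is poor.

2. Also beforehand, check recovery, since tacrolimus adsorbs to plastics and can degrade. Aim for 95 to 105% after a run's duration at 32 °C with your membranes and vials. Start with regenerated cellulose dialysis membrane, 12 to 14 kDa, and a 0.2 µm PTFE that your receptor wets. Confirm that your assay can quantify the earliest samples.

3. In week one, pilot the reference, both lecithin extremes and a drug solution in triplicate on both membranes, occluded, with six samples over six to eight hours. Look for at least five points linear against the square root of time, with r² of 0.97 or better. If the solution is no faster, the membrane may be limiting, so try a higher cutoff. A large gap doesn't qualify it, though, because a membrane can selectively slow lipid-rich formulations and even reverse rankings. Sonicate used membranes in ethanol for 15 minutes and assay retained drug. Reject one that combines slower release, longer lag and greater retention, but check the receptor for lipid, since vesicle passage inflates rates.

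4. In week two, run six reference cells on each of three days. Aim for slope CVs of 15% or less within and between runs, and mass balance of 90 to 110%. Use the spare days to screen the other six formulations on both membranes.

5. In week three, test discrimination. Formulations at 50, 100 and 150% strength should rank correctly, and one with deliberately altered lecithin should differ from the reference using the USP 1724 confidence interval comparison. Then vary temperature by 1 °C and stirring by 10%, keeping two days for repeats.

Write these limits down first. For formulation screening, the method is good enough when the membrane checks, recovery, precision and discrimination pass, so trim robustness if time runs short. If March must also cover the nine formulations, compress validation into two weeks and run them in triplicate, randomised across days, which takes five runs on six cells.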